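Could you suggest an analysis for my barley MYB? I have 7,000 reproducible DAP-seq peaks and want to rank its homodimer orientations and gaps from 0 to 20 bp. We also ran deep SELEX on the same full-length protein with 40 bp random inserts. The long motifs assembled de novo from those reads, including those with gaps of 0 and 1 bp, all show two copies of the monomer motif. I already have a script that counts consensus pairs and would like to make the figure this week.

Your script should be sufficient. Consensus counting fails when tight packing makes one subunit prefer different bases, leaving a real dimeric site with only one recognizable half. The safeguard is to learn full-length motifs without constraining their halves. Your SELEX has already done that for this very protein, and both halves match the monomer even at the tightest gaps.

1. Take equal-width windows around the peak summits and locate monomer matches on both strands.
2. Count direct, inverted and everted pairs at every gap, counting each physical pair once.
3. Repeat the count in backgrounds that preserve monomer abundance, for example by randomly repositioning the matches within each window. This keeps plentiful single sites from looking like a spacing preference.
4. Divide each observed count by its mean background count, and plot the ratios with the raw counts alongside.
5. Confirm dimer binding to the leading arrangements by gel shift against a single-site probe.

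You have no altered half to validate, so you can rank the tight and wide arrangements together in your figure.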